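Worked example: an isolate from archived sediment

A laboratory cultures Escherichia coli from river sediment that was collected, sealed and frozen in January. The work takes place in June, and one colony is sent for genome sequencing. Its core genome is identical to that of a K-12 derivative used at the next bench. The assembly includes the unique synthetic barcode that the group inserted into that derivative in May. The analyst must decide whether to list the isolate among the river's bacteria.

A match to a laboratory strain is ambiguous when its descendants could have reached the sampled site. This happens with the widely distributed Salmonella control ATCC 14028, whose relatives in the field can be indistinguishable from stocks across the core genome.

Here the isolate carries a barcode introduced in this laboratory four months after the sediment was sealed. It cannot have been in the river when the sample was taken, so the ordinary diagnosis of contamination or mix-up is correct. Exclude the isolate, review bench practice, and culture an untouched portion of sediment with blanks.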